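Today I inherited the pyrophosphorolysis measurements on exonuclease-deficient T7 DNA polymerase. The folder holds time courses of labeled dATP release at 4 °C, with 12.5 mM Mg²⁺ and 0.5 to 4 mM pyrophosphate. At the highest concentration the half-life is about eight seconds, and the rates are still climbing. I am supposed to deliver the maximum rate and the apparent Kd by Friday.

Unfinished curves like this arise because PPi stays dissolved with magnesium only to about 5 mM. Precipitation takes roughly 30 seconds, though, so I can outrun it. I will keep PPi with the metal-free enzyme–DNA complex, start with Mg²⁺, and go to 12 mM, sampling the high concentrations within 20 seconds. That window is approximate, so I will time clouding myself. Then I will fit k = kmax[PPi]/(Kd,app + [PPi]) without scaling for metal occupancy. Slow nucleotide release probably masks moderately slower chemistry, so rates can stay hyperbolic even as PPi approaches total magnesium.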